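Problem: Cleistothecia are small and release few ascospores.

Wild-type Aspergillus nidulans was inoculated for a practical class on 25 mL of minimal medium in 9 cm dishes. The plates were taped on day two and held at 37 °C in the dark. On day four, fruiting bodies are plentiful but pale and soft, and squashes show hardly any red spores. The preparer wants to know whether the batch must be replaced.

Likely cause: The cleistothecia are immature.

Small, nearly empty bodies can reflect the plate setup in mutants that respond abnormally to aeration. In particular, hmbB deletion strains fruit poorly on taped or ordinary unsealed plates, and need 40–45 mL of agar, no seal and several weeks to fill a few large bodies at the margin. This batch is wild type, which fruits whether sealed or not. Repouring deeper plates would only lose time.

Remedy: Keep the batch and continue the standard procedure.

1. Return the taped plates to the dark at 37 °C.
2. Look again at ten to fourteen days for dark, firm cleistothecia.
3. Roll at least ten on clean agar to remove adhering cells, then measure them.
4. Crush each in a known volume and count its ascospores microscopically.
5. Plate a dilution and calculate percentage viability as 100 × colonies / ascospores plated.

Mature bodies should measure about 180–300 µm and hold 100,000 or more spores, roughly a third of them viable. If they stay pale, check the incubator temperature and medium preparation.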